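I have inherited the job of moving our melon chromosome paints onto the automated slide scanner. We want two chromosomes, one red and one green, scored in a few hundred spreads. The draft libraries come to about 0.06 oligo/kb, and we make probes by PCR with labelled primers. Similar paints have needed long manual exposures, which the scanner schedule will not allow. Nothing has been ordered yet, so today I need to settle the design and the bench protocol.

I should hybridize each library with four dual-labelled secondary oligos, comprising both flank sequences and both reverse complements. For two colours, that means eight secondaries.

The reason is that my probes are double-stranded. Each strand finds its chromosomal target and leaves two flanks exposed, and those flanks differ between the strands. Ordering just two secondaries per library would leave half the sites empty. Counting one primer dye plus two per occupied flank, I would cap the average strand at three dyes when it could hold five. The complementary secondaries may anneal to each other, but the full set should still paint more brightly.

My steps are these.

1. I will give each library its own pair of non-genomic flanks, about 35 nt each, to keep the colours separate.
2. To design the secondaries, I will drop the 2 nt nearest the genomic segment, making room for the dye. I will order both 33-mers and their reverse complements with that library's fluorophore at both ends, then premix each set at 10 µM.
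3. I will amplify with matching labelled 20-nt flank primers and column-purify. Making single strands with exonuclease is unlikely to add useful brightness.
4. For each colour, about 1 µL of probe and 1 µL of premix go into our formamide, SSC and dextran sulfate mix, with a final volume of 18–20 µL.
5. I will denature the whole mixture, put it on the denatured slide, leave it overnight at 37°C and wash as usual. One hybridization is enough.

The evidence behind this is narrow, and five dyes is only an upper bound. Before loading the full batch, I will scan slides with zero, two and four secondaries per colour at one exposure, inspect the sparsest arms and titrate against background. Repeats without oligos will stay dark, so the scoring must tolerate gaps.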